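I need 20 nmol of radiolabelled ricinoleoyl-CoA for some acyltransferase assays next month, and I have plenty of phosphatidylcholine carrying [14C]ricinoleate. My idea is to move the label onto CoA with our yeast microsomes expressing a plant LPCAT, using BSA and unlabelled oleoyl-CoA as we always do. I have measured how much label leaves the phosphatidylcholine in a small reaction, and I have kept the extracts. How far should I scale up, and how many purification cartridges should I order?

Hold off on the order, because label leaving phosphatidylcholine will greatly overstate your yield. The yeast's thioesterases cleave ricinoleoyl-CoA about five times faster than oleoyl-CoA when BSA is absent, and adding BSA barely protects it. Your unlabelled oleoyl-CoA will not rescue it either. Expect nearly all the product to be free ricinoleic acid.

1. Count acyl-CoA in the chloroform-washed aqueous phase and denatured protein of your small reaction. Separate the chloroform phase by thin-layer chromatography and count the free acid.
2. Using an empty-vector reaction as the control, calculate transfer as (acyl-CoA dpm + free acid dpm − control dpm)/specific radioactivity. Only surviving acyl-CoA counts towards direct yield, and it will probably be a trace.
3. Repeat with dithionitrobenzoic acid in excess over free thiols. If scavenging CoA nearly abolishes both products, that supports transfer through CoA rather than phospholipase action.
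4. Recover the free acid and convert it to its CoA ester separately, either chemically or with an acyl-CoA synthetase.

Pilot that conversion first. Then divide 20 nmol by its fractional yield to find how much free acid you need, and scale accordingly.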